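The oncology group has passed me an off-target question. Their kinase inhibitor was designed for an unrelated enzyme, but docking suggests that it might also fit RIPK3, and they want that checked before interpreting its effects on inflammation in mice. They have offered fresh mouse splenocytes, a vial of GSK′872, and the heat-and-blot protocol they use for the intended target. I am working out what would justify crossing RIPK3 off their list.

To exclude binding, I need an assay that sees a known binder. GSK′872 fails to shift endogenous RIPK3 in cultured cells. That evidence covers few cell types, but I will expect overlap with vehicle in splenocytes too unless a pilot shows otherwise.

I will therefore start with purified mouse RIPK3 kinase domain, which GSK′872 stabilizes and inhibits. I will titrate their drug in a dye-based melt against 30 µM GSK′872, then in an ADP-detection assay against 1 µM. Two negatives beside two working controls would make kinase-domain binding unlikely.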